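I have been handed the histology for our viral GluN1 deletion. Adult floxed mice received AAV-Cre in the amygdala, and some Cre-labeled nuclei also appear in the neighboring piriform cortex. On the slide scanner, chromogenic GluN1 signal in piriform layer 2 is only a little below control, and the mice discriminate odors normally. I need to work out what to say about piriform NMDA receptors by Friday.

I should patch piriform neurons and count how many lack NMDA currents before calling the area spared. Cre deletes cell by cell, and a nonlinear stain in a packed layer could hide loss in something like half the neurons, while the rest support odor discrimination. I will record spontaneous currents in magnesium-free solution with glycine and GABA blockers. Slow events that survive NBQX and vanish in D-AP5 mark a positive cell, while exclusively fast events that NBQX abolishes mark a negative one. Uninjected floxed controls should be essentially all positive. For Friday, I will write that substantial mosaic deletion is possible and untested.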